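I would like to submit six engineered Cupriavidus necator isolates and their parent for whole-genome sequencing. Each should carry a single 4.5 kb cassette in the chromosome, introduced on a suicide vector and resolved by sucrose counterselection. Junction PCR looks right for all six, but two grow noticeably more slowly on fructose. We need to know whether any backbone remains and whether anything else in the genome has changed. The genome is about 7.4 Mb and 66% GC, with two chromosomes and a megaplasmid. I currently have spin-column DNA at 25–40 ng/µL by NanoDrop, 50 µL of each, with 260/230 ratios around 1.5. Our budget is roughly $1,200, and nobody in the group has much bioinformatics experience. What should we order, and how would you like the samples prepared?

Order Nanopore bacterial genome sequencing for all seven at 50 to 100× coverage, with assembly and annotation. Long reads span the cassette and reveal backbone, duplications and rearrangements. Expect roughly $100 to $170 each, and spend anything left on Illumina for the parent and slow growers to confirm small mutations.

Please prepare fresh DNA, as that 260/230 suggests carryover. Use a high molecular weight kit with RNase, without vortexing. Aim for 50 µL at 50 ng/µL by Qubit in 10 mM Tris, with 260/280 near 1.8 and 260/230 above 2.0. Alternatively, send cell pellets for extraction.

Include the full vector sequence and intended insertion site, and get analysis included in the quote: variants against the parent, a backbone search and coverage per replicon to catch megaplasmid loss.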